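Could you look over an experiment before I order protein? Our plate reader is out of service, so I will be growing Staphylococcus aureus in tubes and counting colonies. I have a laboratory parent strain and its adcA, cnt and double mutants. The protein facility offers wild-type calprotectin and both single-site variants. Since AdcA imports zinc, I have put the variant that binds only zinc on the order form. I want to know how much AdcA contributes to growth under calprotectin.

Change the order to wild-type protein. The zinc-only variant leaves manganese and ferrous iron available, and these appear to hinder zinc uptake through Cnt and its metallophore, staphylopine. Cells then lean harder on AdcA, so its mutant can show a defect that native calprotectin does not produce. This happens in the culture, however you measure growth.

1. Fix the background metals. Start with 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc. Avoid excess manganese, which could recreate the problem.
2. Choose wild-type doses spanning no inhibition to strong inhibition of the parent. Include protein-free tubes for every strain, match the inocula, and disperse clumps before plating at a fixed time.
3. For each strain, calculate R = (colony-forming units per ml with protein)/(colony-forming units per ml without). Report the defect, 1 − R(mutant)/R(parent), separately for each protein and dose. The wild-type series answers your question.
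4. If the adcA mutant matches its parent, check the cnt and double mutants. A double mutant that grows worse than either single mutant reveals overlapping functions.
5. If you can afford more protein, compare both single-site variants at equal concentration, which matches their nominal zinc capacity. A defect unique to the zinc-only variant points toward the freed metals.
6. To test interference, titrate manganese and iron separately at fixed zinc and protein, and see whether the defect widens. Include the double mutant, since these metals may also harm zinc-starved cells in other ways.

The evidence for the variant effect is narrow, and the responsible metal is unknown, so measure its size in your own strain. Describe any zinc-only result as the need for AdcA when other metals remain available.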